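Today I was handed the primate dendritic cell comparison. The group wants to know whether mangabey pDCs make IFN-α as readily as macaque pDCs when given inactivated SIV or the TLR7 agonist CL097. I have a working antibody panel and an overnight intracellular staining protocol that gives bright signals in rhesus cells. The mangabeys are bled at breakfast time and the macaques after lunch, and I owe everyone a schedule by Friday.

I need to think about when the cytokine is actually made. The inherited protocol adds brefeldin A at 8 hours, which rhesus cells tolerate because they keep expressing IFN-α. Mangabey cells answer the virus strongly by 2 hours and then taper off. If I wait, their interferon will be in the medium, and I could call them nonresponders.

So every tube gets 10 µg/mL brefeldin A 2 hours after its stimulus, whether that is virus at 3 µg/mL or CL097 at 10 µM. Unstimulated and microvesicle tubes follow the same clock, and I'll harvest at 18 hours. I won't block sooner, since I have nothing validating that.

Batching the bleeds is tempting, but it would leave the mangabey blood standing for hours, which may blunt its response badly. I'll start each set on arrival.

Neither timing effect is well quantified. My pilot will split a draw across 2-, 4- and 8-hour blocks and include a deliberately held aliquot. I'll also follow mRNA in unblocked wells at 2, 4, 8 and 18 hours, so I can report duration separately.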